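Can two clean results miss the same thing? A cat may carry two types of the gut parasite Giardia, yet two PCR assays may both report only the cat-adapted one, probably because both amplify it preferentially. The type that can infect people goes unrecorded. Agreement says little about anything that neither test is equipped to find.

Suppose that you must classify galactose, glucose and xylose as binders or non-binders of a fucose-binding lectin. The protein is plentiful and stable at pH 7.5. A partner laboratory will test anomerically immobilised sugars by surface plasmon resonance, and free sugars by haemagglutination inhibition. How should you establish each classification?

These tests also leave some ground uncovered by either, so they could be wrong together.

| Giardia typing | Lectin testing |
|---|---|
| First PCR misses a type | Tethering hides pockets that bury the anomeric hydroxyl |
| Second PCR misses it too | Inhibition ignores sites that hold no red cell |
| Undetected co-infection | Separate pocket for free sugar |
| Cat wrongly cleared | Sugar wrongly called a non-binder |

A sugar negative in both assays may bind as strongly as fucose. Mark it "undetermined" until you have measured binding in solution. Use calorimetry, with twenty 2 µL injections of 20–50 mM sugar into about 50 µM lectin. Include fucose, subtract sugar-into-buffer heats, and accept a flat titration only after repeating it at another temperature.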